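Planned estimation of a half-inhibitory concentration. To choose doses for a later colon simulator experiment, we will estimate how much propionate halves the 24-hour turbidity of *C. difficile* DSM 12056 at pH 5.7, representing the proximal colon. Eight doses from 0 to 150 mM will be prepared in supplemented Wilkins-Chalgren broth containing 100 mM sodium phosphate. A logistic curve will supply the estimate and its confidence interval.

Curves will be fitted separately at 0, 10, 50 and 100 mM phosphate, each normalized to its own zero-dose culture, with pH measured before and after growth. Normalizing a single curve is insufficient: 100 mM phosphate spares the zero-dose culture yet nearly eliminates growth at 100–150 mM propionate, which could distort the estimate. Phosphate at 10–50 mM does not deepen that inhibition, while behavior at low propionate doses remains uncertain.

If the curves differ for reasons other than pH, simulator doses will come from the weakest buffer verified to hold pH without displacing the curve. Failing that, we will switch buffers.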